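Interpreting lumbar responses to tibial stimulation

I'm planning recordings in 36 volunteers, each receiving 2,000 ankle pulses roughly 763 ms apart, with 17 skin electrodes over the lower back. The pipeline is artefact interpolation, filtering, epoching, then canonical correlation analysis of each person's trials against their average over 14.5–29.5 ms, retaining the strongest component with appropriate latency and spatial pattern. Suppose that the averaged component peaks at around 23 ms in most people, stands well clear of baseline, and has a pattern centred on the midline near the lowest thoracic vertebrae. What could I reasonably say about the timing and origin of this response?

Canonical correlation analysis finds a weighted combination of electrodes that makes single trials resemble their average as closely as possible. It applies the same weights at every time point, so it acts as a spatial filter, bringing out activity that repeats with each stimulus.

Because the weights are fitted and evaluated on the same data, they can make residual noise look like a peak, and selecting components by latency and pattern adds some circularity. For that to explain your result, though, noise would have to supply a strong component with a similar latency and a focal midline pattern in most of 36 separately fitted people. Chance peaks would scatter across the window and the array. Averaging 2,000 trials also reduces random noise roughly 45-fold, normally enough to reveal this response, of the order of a microvolt, without optimised weights. The fitting may flatter the signal-to-noise ratio, but it is not a credible source of the whole finding.

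You can reasonably report a spinal response peaking about 23 ms after ankle stimulation, consistent with the lumbar N22. The latency fits conduction along roughly a metre of fast sensory fibres, with taller people tending to peak later. The location fits the lumbosacral enlargement, which lies beneath the lowest thoracic vertebrae. The N22 is attributed mainly to postsynaptic activity in the dorsal horn, so that is the likely generator, although skin electrodes localise it only to the general cord level.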